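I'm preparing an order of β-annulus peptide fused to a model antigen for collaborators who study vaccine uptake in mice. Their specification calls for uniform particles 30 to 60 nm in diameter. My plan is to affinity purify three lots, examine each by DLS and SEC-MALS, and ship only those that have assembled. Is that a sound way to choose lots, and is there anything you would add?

Yes, go ahead. Insisting on particles can lose a good candidate when the only goal is a stronger antibody response, because a β-annulus fusion can look mostly monomeric and still be the better immunogen in mice. Your collaborators have ordered particles of a stated diameter. An unassembled lot fails that order however potent it is.

Agree first on how diameter will be reported and on limits for polydispersity and free monomer. Measure each lot by DLS in the delivery buffer at the delivery concentration, taking replicate readings. Because a few large objects can dominate that signal, use SEC-MALS and its concentration trace to determine particle mass and how much of the protein is assembled.

If necessary, collect the particle fractions and measure them again to confirm that they stay assembled. Check purity, antigen folding and endotoxin, and repeat the sizing on an aliquot held under shipping conditions.

Ship the lots that remain uniform and within 30 to 60 nm, and rework or reject any that run as monomer.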